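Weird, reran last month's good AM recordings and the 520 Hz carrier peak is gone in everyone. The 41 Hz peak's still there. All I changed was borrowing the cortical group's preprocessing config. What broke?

Almost certainly the borrowed config is low-pass filtering or downsampling away your carrier. Cortical pipelines discard high frequencies, so 41 Hz can survive while 520 Hz disappears. Your raw recordings should be fine. Check these in order:

1. The low-pass cutoff is probably between 40 and 100 Hz, and even a 40 Hz filter lets plenty of 41 Hz through. Raise it to 1,500 or 2,000 Hz, with the high-pass around 10 to 20 Hz.

2. The data may be resampled to 250, 500 or 1,000 Hz, none of which can represent 520 Hz. Keep the native rate, or at least 5 kHz, and look for decimation in the epoching step too. You may well need both fixes.

3. If you alternated polarity, the config may be pooling the two trigger codes, which cancels the carrier and keeps the envelope. Average them separately and subtract.

To tell quickly, plot one person's processed spectrum. A noise floor that plunges before 520 Hz means filtering, an axis that ends before it means resampling, and a normal floor with no peak points to polarity.

If it's still missing, restore your old config and add their settings one at a time, watching the reference and ICA steps. Rerun from the raw files, since cached intermediates will still lack the carrier.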